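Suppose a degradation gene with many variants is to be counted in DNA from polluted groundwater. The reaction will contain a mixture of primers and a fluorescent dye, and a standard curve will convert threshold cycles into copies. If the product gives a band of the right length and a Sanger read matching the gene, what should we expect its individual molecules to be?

Start with the signal. The dye reports all double-stranded DNA, so fluorescence comes from target plus anything else amplified. A gel merges products of similar length, and a Sanger read hides sequences that are individually rare. A mixture can therefore pass both checks. With pooled assA primers in groundwater, both can pass although most sequence clusters from the reamplified product cannot be confirmed as target.

Clustering, however, counts an abundant sequence and a rare one once each. A few target clusters could hold most of the molecules, so the quantity we need is:

Target share = target clones / all clones sequenced.

Further PCR can shift proportions, so clone the original product. Sequence about 20 clones each from a high-count and a background sample, search a general database as DNA and protein, and use the annotations to sort them into target, unrelated and unmatched.

Keep the count if most are target and the gel has no extra bands. Otherwise, report apparent copies that may be inflated, without calling them conservative.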